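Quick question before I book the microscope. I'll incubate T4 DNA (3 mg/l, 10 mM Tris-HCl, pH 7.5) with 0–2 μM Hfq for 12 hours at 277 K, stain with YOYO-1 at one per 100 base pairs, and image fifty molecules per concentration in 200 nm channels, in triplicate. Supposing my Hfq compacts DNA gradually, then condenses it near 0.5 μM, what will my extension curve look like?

Your readout depends on stained DNA behaving like unstained DNA, so the dye is worth sizing up. YOYO-1 lengthens the helix, reduces its net charge and could compete with Hfq. At one dye per 100 base pairs, however, it adds roughly 0.5 to 0.7 nm per 34 nm of DNA, or about 2 percent, and its four positive charges offset only 2 percent of the phosphates. It covers roughly 4 percent of the base pairs and arrives after Hfq has bound. You would need much heavier staining to reshape the curve, and the same small offset is present in your protein-free reference.

I also considered whether there is enough protein to go round. Your DNA is about 4.6 μM in base pairs, so 0.5 μM Hfq supplies one hexamer per 9 base pairs, or one per 55 if you count monomers. Either is compatible with substantial compaction, although you should state which convention you use.

Expect a gradual decline followed by a sharp drop to a low plateau. T4 DNA has a contour length of about 57 μm, and in 200 nm channels at this ionic strength I would roughly estimate a protein-free extension of 12 to 20 μm, depending on the exact cross-section. That should shorten progressively as Hfq rises, then collapse near 0.5 μM to bright, compact spots about a micrometre or less across, with little further change up to 2 μM. Extended and condensed molecules may coexist near the threshold, so look at the distributions there as well as the means. Go ahead and book, and put several of your concentrations between about 0.2 and 0.8 μM to resolve the drop.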